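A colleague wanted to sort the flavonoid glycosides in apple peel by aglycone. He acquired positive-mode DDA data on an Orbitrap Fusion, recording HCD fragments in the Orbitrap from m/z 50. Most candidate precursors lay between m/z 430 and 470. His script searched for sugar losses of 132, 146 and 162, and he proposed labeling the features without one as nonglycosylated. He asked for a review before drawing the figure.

Those labels should wait. On a Fusion, detection weakens beyond about five times the first mass, here 250, so a sugar loss yielding protonated quercetin at 303 could be missed. Starting at 50 suits a Q Exactive, but here he should start near 85, extending coverage to roughly 425, and record smaller fragments separately. Not every lab sees this effect, so he should first acquire a quercetin glycoside standard from both 50 and 85 at identical energy and filling settings. If the absolute signal at 303 rises, he should reacquire before classifying.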